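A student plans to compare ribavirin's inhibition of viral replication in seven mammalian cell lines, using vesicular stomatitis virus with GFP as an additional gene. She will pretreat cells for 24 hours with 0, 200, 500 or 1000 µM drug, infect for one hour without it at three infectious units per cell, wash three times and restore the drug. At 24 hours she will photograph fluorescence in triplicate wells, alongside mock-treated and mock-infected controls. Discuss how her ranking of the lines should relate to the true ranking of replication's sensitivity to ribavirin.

The photographs respond to GFP accumulated in cells that remain attached. Because GFP is an additional viral gene, it is transcribed by the viral polymerase, and bright fluorescence depends on genome amplification supplying more templates. Incoming particles alone give little signal. At three infectious units per cell, about 95% of equally susceptible cells are infected initially, so brightness mainly reflects replication within them. If ribavirin did nothing in a line, treated wells would resemble its mock-treated wells.

One concern is that fluorescence need not equal infectious output. Ribavirin can introduce mutations, so a cell could glow while releasing less infectious virus. To overturn the ranking, however, this gap would have to be large and differ markedly between lines. Mutagenesis, polymerase inhibition and GTP depletion all depend on cells accumulating phosphorylated drug, so they should generally move together. Fluorescence may understate the fall in titre while still ordering the lines sensibly.

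A second concern is cell loss. Drug toxicity could dim a well, while viral killing could dim an untreated control. Ribavirin is mainly cytostatic over this period, and modest changes in cell number cannot mimic a bright monolayer becoming almost dark. Extensive detachment would be visible on inspecting the wells.

The third concern is limited range. Stable GFP can approach a plateau by 24 hours, hiding mild inhibition, while very sensitive lines may all be dark at 200 µM. This mainly produces ties and uncertainty between close neighbours.

Her ranking should therefore broadly match the true ranking of replication's sensitivity, provided each line is compared with its own mock-treated wells at a fixed, unsaturated exposure. Sensitive lines will go dark at lower doses, while resistant ones stay fluorescent at 500 or 1000 µM. Separating close lines or quoting fold reductions in infectious yield would require additional doses or titration.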